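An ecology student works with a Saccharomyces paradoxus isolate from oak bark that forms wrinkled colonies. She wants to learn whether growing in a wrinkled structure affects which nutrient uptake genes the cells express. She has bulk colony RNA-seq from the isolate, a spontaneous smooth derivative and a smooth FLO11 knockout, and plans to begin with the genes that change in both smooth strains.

**Would those genes reveal the effect of structure?**

Not by themselves. In S. cerevisiae, flattening can barely affect expression, while FLO11 deletion alters many genes, its upstream regulators included, and resembles aneuploids with repressed FLO11.

**What should she add?**

She needs a smooth mutant that still expresses FLO11 well, perhaps cis3Δ. The smooth mutant with the smallest response gives her best estimate of what structure does.

**Will cis3Δ work in her species?**

That is uncertain, so she must check colony shape and FLO11 transcript levels in two independent isolates.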